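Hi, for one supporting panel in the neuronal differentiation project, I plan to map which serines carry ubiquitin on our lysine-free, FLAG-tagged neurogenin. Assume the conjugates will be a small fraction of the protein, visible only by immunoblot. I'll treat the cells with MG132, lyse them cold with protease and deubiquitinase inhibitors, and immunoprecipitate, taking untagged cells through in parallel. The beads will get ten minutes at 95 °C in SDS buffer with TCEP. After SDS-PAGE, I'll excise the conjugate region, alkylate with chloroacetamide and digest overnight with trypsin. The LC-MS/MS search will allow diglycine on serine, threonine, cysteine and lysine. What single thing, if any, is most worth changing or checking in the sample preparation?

I need an ester bond to survive all the way to the mass spectrometer, and with conjugates visible only by immunoblot, I have little to lose along the way. Cold lysis with inhibitors covers enzymatic removal reasonably well, and the untagged cells cover background binding. TCEP does not reduce oxyesters, while chloroacetamide is a sensible choice for limiting adducts that mimic diglycine.

Ten minutes at 95 °C catches my eye first. But ordinary SDS sample buffer is near pH 6.8, and ubiquitin oxyesters generally survive boiling well enough to appear on blots, with alkali being the usual way to remove them. I expect some loss there, and some in an alkaline resolving gel, but both exposures are fairly short.

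The digest worries me more. I assume it means the usual bicarbonate at about pH 8 and 37 °C, which gives hydrolysis some sixteen hours to work. Trypsin also changes the chemistry. Once it cuts ubiquitin after arginine 74, the serine carries a glycylglycine ester with a free amino terminus. Dipeptide esters can cyclise to a diketopiperazine, expelling the alcohol, which here is an ordinary, unmodified serine. Both routes accelerate as the pH rises, and neither leaves a mark for the search to find. I could therefore have a convincing conjugate blot and good neurogenin coverage while erasing the sites during the last incubation.

I don't know the half-life of these particular peptides, so ranking the digest above the heating is a chemical judgement. Still, lowering the pH slows both reactions, and trypsin retains useful activity in mildly acidic buffer if I supply more enzyme.

The largest avoidable risk looks to me like a false negative from the overnight digestion. I would replace it with a two- to four-hour digest at about pH 6.5 with extra trypsin, ending with immediate acid extraction.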